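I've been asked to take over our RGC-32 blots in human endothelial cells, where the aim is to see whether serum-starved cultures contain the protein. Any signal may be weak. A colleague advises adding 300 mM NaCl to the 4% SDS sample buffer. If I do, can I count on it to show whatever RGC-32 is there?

No, I can't count on that in endothelial cells. What the salt is known to do is improve RGC-32 detection in human EBV-positive B cell lines, where it uncovers a faint band in latency I cells and strengthens the latency III band. Even there, full recovery hasn't been shown. Still, that is good reason not to accept an empty lane from ordinary buffer, and a test costs me four lanes.

If my band is missing, I'll divide the endothelial cells and a known expresser into matched pellets, then lyse each with and without the salt, treating them otherwise alike. Equal cell equivalents will go on one membrane with a loading control, and I'll compare exposures below saturation. Any new band must drop after knockdown before I call it RGC-32.

Should salt reproducibly reveal or strengthen a specific band, it goes into every lysate in the project. Should the expresser work while my cells stay blank both ways, I'll stay with ordinary buffer, record the protein as undetectable under these conditions, and look into its synthesis and degradation.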